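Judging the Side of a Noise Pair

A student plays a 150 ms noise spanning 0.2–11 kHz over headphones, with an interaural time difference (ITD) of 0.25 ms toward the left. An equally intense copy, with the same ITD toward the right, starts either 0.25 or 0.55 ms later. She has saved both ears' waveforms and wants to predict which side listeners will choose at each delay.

Level differences created by interference pull strongly when they agree across frequency, but apparently little when they alternate. For delay D and ITD magnitude T, compare the lead-side gain, 2|cos(πf(D+T))|, with the lag-side gain, 2|cos(πf(D−T))|, at every frequency f.

At 0.25 ms, the right ear is never weaker, so predict right. At 0.55 ms, the advantage alternates, so predict left, although 500–750 Hz strongly favors the right. Despite neutral long-term phase, the overlap itself favors the lead, plausibly because listeners emphasize ITDs while each band's envelope rises.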